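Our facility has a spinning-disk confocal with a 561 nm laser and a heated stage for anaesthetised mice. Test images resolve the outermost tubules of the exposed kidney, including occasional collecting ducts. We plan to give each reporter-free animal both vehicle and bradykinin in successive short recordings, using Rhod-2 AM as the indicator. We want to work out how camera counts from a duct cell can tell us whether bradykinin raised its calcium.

Camera counts arise from background plus light emitted by trapped dye: C(t) = B + D × g(t), where D reflects dye content and g rises with calcium. Subtracting B and dividing by the resting value gives F/F₀ = g(t)/g₀. Dye content cancels, but only usefully when the signal stands well above noise. If D is near zero, counts stay flat whatever calcium does.

Subcapsular injection produces just that in collecting ducts, despite bright proximal tubules and even with export blocked. Poor access is the likely, unproven cause, and changing microscopes cannot cure it. Therefore, micropuncture distal tubules or nearby interstitium, slowly infuse 100–200 µM dye, and leave it 30 minutes. Treat these as trial settings, checking duct cytoplasm against uninjected tissue and confirming continued flow.

Next, g(t) includes spontaneous activity, which can roughly triple fluorescence. One peak after bradykinin thus proves nothing. Sample at 1 Hz over equal windows before and after each injection, setting F₀ between peaks. For both mean signal and peak frequency, calculate per mouse:

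Effect = (after − before) for drug − (after − before) for vehicle.

Monitor duct diameter for flow changes, and verify responsiveness with ATP last.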